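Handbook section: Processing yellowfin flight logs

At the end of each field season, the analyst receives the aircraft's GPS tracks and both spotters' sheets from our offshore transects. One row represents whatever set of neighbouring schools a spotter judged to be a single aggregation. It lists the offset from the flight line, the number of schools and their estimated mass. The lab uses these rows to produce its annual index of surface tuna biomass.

Plot school and biomass totals against distance before fitting any detection function.

1. Sum both quantities in equal-width bands. Row counts mislead, because spotters may split close aggregations and combine far ones, imitating poorer detection of small targets.
2. If both totals are flat to distance w, calculate strip density as ΣB/(2wL), where ΣB is mass within w and L is length searched. A fitted curve, even with a size covariate, would correct for schools already recorded.
3. If totals decline, shrink w or model detection of individual schools, since regrouping cannot explain that loss.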